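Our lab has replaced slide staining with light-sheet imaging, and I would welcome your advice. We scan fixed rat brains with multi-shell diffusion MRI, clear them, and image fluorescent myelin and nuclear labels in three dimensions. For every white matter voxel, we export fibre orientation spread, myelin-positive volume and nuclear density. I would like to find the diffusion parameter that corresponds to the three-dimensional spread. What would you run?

Run one regression containing an intercept and centred spread, myelin volume and nuclear density, predicting every shell's l=0 and l=2 invariants. Match the spread slopes against simulated parameter perturbations.

Changing microscopes does not remove the tendency of splayed bundles to be myelin-poor. Splaying and axon loss weaken anisotropy alike, differing chiefly by a little l=0 signal. Used alone, spread borrows that difference from density, so expect a confident verdict of extra-axonal space displacing axons.

Evidence in cleared tissue is lacking, so also fit spread alone and compare the answers.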